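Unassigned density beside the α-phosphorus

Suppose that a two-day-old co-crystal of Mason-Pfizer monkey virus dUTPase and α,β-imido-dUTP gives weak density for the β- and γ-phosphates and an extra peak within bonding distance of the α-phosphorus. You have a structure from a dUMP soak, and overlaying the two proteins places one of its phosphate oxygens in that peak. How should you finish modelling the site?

Diagnosis: The map is consistent with a mixture of intact analogue and dUMP, and your soaked structure is a suitable product reference.

With this enzyme and analogue, trouble arises when the soaked dUMP pose leaves the extra peak empty, which invites a claim of pentacovalent phosphorus. That calls for sibling co-crystals aged over 4 days to completion, whose dUMP sits differently and fills the peak. Your case already meets both conditions for using an existing structure: the leaving group is weak, and a product oxygen lands in the peak. You do not need more crystals.

Action: Copy the dUMP coordinates from the overlay. Estimate the substrate occupancy, q, from the β- and γ-phosphates, apply it to the whole analogue, and give dUMP an occupancy of 1 − q. A pentacovalent model may fit the peak about equally well, but the mixture better accounts for a leaving group that is fainter than the α-phosphate. Refine the two ligands together, using the soaked pose you have.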